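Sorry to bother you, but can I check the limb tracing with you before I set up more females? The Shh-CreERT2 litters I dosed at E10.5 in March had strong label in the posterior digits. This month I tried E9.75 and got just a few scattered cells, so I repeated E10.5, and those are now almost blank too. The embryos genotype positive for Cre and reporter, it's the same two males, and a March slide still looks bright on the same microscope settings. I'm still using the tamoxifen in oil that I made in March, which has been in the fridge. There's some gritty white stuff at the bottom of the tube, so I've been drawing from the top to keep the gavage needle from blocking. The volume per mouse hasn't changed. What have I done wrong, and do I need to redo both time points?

Your tamoxifen has almost certainly crystallised in the fridge, which is an easy thing to miss. The grit is the drug, so the oil on top delivered too little. Yes, redo both time points, because neither had a known dose. Your March results still stand.

- Discard the tube and make fresh tamoxifen at your March concentration, typically 10 to 20 mg/ml in corn oil. Rock it in the dark at 37°C for several hours or overnight, until completely clear.
- Make a batch for each week's dosing, warm it before use, and check against the light for crystals.
- Dose one or two females at E10.5 exactly as in March. Collect at E12.5, when a bright posterior patch will confirm the fix before you commit more animals.

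If those are still blank, try a new lot of powder and process a known positive tissue alongside, since your old slide checks the microscope but not this month's fixation or staining.

Once E10.5 works, run both time points from one fresh batch. E9.75 may still give fewer cells, especially in the hindlimb, because Shh is only just starting in the forelimb and the hindlimb lags by about half a day. Score them separately, and check the floor plate and notochord, which already express Shh and will show whether each embryo received enough drug.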